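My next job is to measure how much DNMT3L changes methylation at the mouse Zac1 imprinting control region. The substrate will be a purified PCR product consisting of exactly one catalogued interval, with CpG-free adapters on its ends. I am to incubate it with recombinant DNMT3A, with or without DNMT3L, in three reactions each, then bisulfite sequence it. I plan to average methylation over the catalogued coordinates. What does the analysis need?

Zac1 and DNMT3L together remind me of a scoring problem in RRBS of mouse embryonic stem cells lacking maternal DNMT3L. There, much of the methylation loss falls between or beyond the catalogued intervals, and strict overlap misses it. That requires the sample to contain CpGs outside the coordinates being scored.

My substrate is the interval itself, and its adapters have no CpGs. Every CpG in the tube is already inside my coordinates, so the planned average covers everything I have been asked to measure.

I'll align the reads to the fragment reference and count methylated and unmethylated calls at each CpG. For each site, percent methylation is 100 times the methylated calls divided by all calls. Averaging those percentages gives me one value per reaction, and the reactions are my replicates.

I'll use the catalogued coordinates as they stand and report the difference between the three reactions with DNMT3L and the three without, with its confidence interval.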